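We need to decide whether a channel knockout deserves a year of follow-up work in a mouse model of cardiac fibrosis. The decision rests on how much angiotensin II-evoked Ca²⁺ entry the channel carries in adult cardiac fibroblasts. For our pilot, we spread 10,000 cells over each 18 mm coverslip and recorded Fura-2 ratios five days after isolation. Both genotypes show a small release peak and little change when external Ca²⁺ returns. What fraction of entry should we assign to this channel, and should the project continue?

The fraction is f = 1 − E(knockout)/E(wild type), where E is the rise on Ca²⁺ readdition. With wild-type entry near zero, f is meaningless, so the pilot cannot settle the decision.

Consider what produces E. It reflects both genotype and the state cells reach in culture. Within about five days, sparse fibroblasts on glass become myofibroblast-like, express α-smooth muscle actin (α-SMA), release less Ca²⁺, and can lose measurable entry. Above roughly 300 cells/mm², they generally retain both responses.

Density, in turn, is set at seeding. If N cells attach beneath a drop of diameter d, density is 4N/(πd²). Your coverslips started near 40 cells/mm². Requiring 300 gives d ≤ √(4N/(300π)), or 6.5 mm for 10,000 cells. The same cell number therefore suffices if you confine it:

1. Pre-plate each heart's non-myocyte fraction in a 25 cm² flask with 10% serum, changing the medium after two hours.
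2. After 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL.
3. Center 10 µL on a dry coverslip, keeping it within 6 mm.
4. Incubate humidified for one to two hours without drying, then gently add 1–2 mL of medium.
5. Substitute 0.01% bovine serum albumin for serum at least 24 hours before recording.
6. On days four to six, measure small regions inside cells away from the rim. Apply 100 nM angiotensin II without Ca²⁺, then restore 2 mM Ca²⁺.

Calculate f only once controls show a release peak and a smaller sustained rise. Match culture age and nuclei per area, and stain parallel coverslips for α-SMA, because slower knockout growth could masquerade as lost channel function.

The density target rests on limited evidence, and the α-SMA link is correlational. If control entry stays absent, check density and staining, then run a density series.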